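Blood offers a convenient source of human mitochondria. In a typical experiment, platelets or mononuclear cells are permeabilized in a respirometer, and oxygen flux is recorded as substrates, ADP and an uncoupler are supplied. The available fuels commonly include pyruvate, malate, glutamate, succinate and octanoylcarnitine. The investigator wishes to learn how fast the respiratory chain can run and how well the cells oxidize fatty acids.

An additional fuel can lower respiration. In these cells, 0.5 mM octanoylcarnitine can reduce uncoupled flux on NADH-linked substrates, so the rate with everything added may underestimate capacity. Measure electron transfer capacity by titrating uncoupler with pyruvate, malate, glutamate and succinate as the only fuels. In a parallel, coupled chamber, supply ADP and 0.1 mM malate, then octanoylcarnitine and cytochrome c. The rise above the low-malate rate measures fatty acid oxidation. Because the inhibition is poorly characterized, gauge it locally against a vehicle injection.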